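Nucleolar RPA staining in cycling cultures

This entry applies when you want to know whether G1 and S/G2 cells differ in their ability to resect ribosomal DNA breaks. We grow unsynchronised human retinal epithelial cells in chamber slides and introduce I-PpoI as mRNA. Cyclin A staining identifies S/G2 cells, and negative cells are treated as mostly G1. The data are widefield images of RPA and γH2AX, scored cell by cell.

1. Allocate one slide each to 0, 1, 2, 4 and 6 hours, and answer the question from hours 1 and 2. This matters most, because the initial restriction to S/G2 erodes from about hour 4. A lone 6-hour slide can make the phases look alike.
2. Require comparable early γH2AX in both groups, because uncut cells have nothing to resect.
3. Include foci inside and bordering nucleoli, because RPA can arrive before caps form.
4. Take the threshold from catalytically inactive I-PpoI, which shows the background without cutting.
5. Plot positive damaged cells divided by all damaged cells, by group and time, so that transfection efficiency does not distort the comparison.
6. Look for CtIP dependence and RPA2 Ser4/Ser8 phosphorylation, since RPA alone does not establish resection.
7. Record late G1 positivity as a distinct finding after prolonged exposure. Ongoing recutting is the suggested cause, but slow G1 processing would look the same.
8. Recheck the timing whenever the line or delivery changes, as it is known for only two human lines. Choose the earliest slide with both groups damaged and S/G2 RPA above background.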